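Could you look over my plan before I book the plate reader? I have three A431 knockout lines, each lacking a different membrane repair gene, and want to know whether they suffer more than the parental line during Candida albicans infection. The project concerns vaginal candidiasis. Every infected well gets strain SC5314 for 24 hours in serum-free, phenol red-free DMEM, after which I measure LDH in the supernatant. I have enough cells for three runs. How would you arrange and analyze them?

Go ahead in DMEM. That medium becomes a problem with clinical vaginal isolates, most of which make few proper hyphae in it and can look harmless. Those infections belong in RPMI-1640. Your only fungus is SC5314, the standard reference strain, which filaments and causes reproducible damage in DMEM.

1. Grow all four lines to confluence on the same plate, aiming for similar cell numbers.
2. Give each line replicate infected, uninfected and detergent-lysed wells. The knockouts may differ in both spontaneous leakage and total LDH content.
3. Infect from a single yeast suspension, and incubate for your planned 24 hours at 37°C in 5% CO₂.
4. Check that the uninfected monolayers are intact, spin the plate gently, and assay the supernatants within the kit's linear range.
5. Calculate percent cytotoxicity as 100 × (infected − uninfected)/(lysed − uninfected), using each line's own controls.

Do the three runs on separate days, and compare each knockout with the parental line from the same run. A consistent increase indicates that the line is more susceptible to damage by this strain.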